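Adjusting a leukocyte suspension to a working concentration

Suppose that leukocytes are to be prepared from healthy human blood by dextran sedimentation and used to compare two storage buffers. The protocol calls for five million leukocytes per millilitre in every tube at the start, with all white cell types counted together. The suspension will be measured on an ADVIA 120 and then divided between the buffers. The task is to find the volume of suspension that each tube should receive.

Whether an automated count suits an isolated preparation depends on which part of the report is needed. Following dextran or Histopaque isolation, human neutrophils produce a weaker peroxidase signal, and the ADVIA 120 assigns some of them to the monocyte gate. Work that requires the proportions of those two cell types therefore calls for a differential from a stained cytospin.

This protocol specifies only leukocytes as a whole. A neutrophil labelled as a monocyte is still counted once as a leukocyte, so the number required is unchanged. A slide would contribute nothing to the calculation.

Mix the suspension thoroughly, run it and read the total leukocyte concentration. A value expressed in billions per litre is numerically the same as millions per millilitre. Multiply the target concentration by the final volume of the tube, and divide by the measured concentration to obtain the volume of suspension needed. Transfer that volume to each tube, pellet the cells gently and resuspend them to the final volume in the assigned buffer, using the analyser's total as reported.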